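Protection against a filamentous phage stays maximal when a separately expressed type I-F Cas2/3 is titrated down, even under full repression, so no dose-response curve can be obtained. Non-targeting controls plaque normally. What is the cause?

Most likely, the protection does not depend on Cas2/3. The type I-F1 Csy complex (Cascade) can suppress M13 on its own, presumably just by binding its target, so lowering the nuclease changes nothing. Non-targeting controls cannot reveal this, because they remove binding and degradation together. It may not hold for every system or spacer, so check yours.

The deciding experiment is to replace the Cas2/3 plasmid with empty vector, keeping Csy and the targeting spacer. Spot tenfold phage dilutions on that strain, the complete system, a nuclease-dead version and your non-targeting control. The possibilities, in order, are these:

1. If full protection persists without any Cas2/3, Csy alone is enough, and these plaques say nothing about nuclease activity. Switch to transformation with a multicopy plasmid carrying the protospacer and PAM, selecting for all plasmids. Divide non-target by target colonies per microgram at each Cas2/3 level, in three independent experiments. Csy alone can partly interfere here too, so credit only the excess to Cas2/3, and check that the gap clearly exceeds replicate scatter. If you need a phage assay, try several spacers away from promoters and the intergenic origin region, on both strands, and lower Csy expression. Keep a combination only if it needs active Cas2/3 to protect.
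2. If plaques return with empty vector, the cause is leak, since a few molecules of nuclease can suffice. Move the gene to a single-copy vector or the chromosome, weaken its ribosome binding site or start codon, or add a degradation tag. A tight rhamnose or tetracycline promoter also helps. Build several ribosome binding site strengths together, since one may overshoot.
3. If protection persists and the host has its own I-F locus, or the Csy construct came from a whole operon, there may be a second Cas2/3 source. Check the genome and sequence the plasmid, then remove any extra copy.

Protection with the nuclease-dead protein but not empty vector would mean that its recruitment or helicase activity is enough to obstruct the phage.

If the assay does depend on Cas2/3 but minimal expression still saturates it, weaken targeting with a suboptimal PAM or seed mismatch. Plaquing is also close to a threshold readout, so phage output over time, qPCR of phage DNA or phagemid transduction may resolve differences better, each with its own Csy-only control. For the final curve, use Csy with empty vector as the true zero, and remember that intermediate arabinose levels can give mixed on and off cells unless uptake is made constitutive.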